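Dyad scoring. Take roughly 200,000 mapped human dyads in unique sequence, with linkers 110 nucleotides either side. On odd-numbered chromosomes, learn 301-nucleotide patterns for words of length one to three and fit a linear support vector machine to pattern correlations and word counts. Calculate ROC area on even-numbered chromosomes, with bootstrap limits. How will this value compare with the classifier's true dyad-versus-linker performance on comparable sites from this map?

Let's mark where the learning happens. Both the patterns and the classifier weights come from odd chromosomes. They may fit some noise there, but that noise will not help us on even chromosomes. Any overfitting lowers the classifier's real performance, and our test measures that lowered performance.

Could sequence leak across the split? Our 301-nucleotide windows overlap heavily between each dyad and its linkers, but those windows always stay on the same chromosome. Restricting ourselves to unique sequence limits duplicates, and a linear model built on words of one to three letters has little ability to memorize the few homologues left.

The overlap does matter slightly for uncertainty, because neighbouring examples are correlated. We should bootstrap whole dyad-and-linker sets or genomic blocks. With roughly 100,000 test dyads, a rough expectation is limits within a few thousandths of ROC area.

So we should get an essentially unbiased estimate, close to the classifier's true dyad-versus-linker performance on comparable sites from this map, provided any tuning also stays on the odd chromosomes. We have no reason to discount it for overfitting.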